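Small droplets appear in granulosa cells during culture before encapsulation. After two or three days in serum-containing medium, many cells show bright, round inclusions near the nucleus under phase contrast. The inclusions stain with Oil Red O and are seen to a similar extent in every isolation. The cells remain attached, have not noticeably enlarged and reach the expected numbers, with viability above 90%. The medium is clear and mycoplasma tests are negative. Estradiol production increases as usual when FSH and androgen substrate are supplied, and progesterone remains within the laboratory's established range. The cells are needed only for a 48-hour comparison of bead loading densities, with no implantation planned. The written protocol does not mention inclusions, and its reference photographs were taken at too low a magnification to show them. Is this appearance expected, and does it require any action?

Yes, this is expected, and no corrective action is needed. The inclusions are lipid droplets, in which granulosa cells store cholesteryl esters for steroid synthesis, along with triglycerides. They commonly become prominent after a few days in serum.

Droplets can also accompany luteinization, but unchanged cell size, preserved FSH-responsive estradiol production and normal progesterone give no reason for concern here.

Proceed with the 48-hour comparison in the same medium, using cells of the same culture age across loading densities. Add a high-magnification photograph and a sentence to the protocol so that the next person recognizes the appearance as normal.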